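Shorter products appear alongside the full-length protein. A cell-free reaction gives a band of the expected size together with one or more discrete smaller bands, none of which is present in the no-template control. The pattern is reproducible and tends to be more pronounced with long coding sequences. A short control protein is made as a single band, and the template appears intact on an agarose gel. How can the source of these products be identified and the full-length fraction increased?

Discrete smaller bands most often come from ribosome stalling or internal initiation. Compare N-terminal and C-terminal tags by western blot, and run the RNA on a denaturing gel.

1. Fragments retaining only the N-terminus, with intact RNA, suggest stalling. Recode rare codons, add EF-P for proline runs, and titrate magnesium and tRNA.
2. Fragments retaining only the C-terminus suggest internal starts. Silently remove ribosome binding sites upstream of internal start codons.
3. Short RNAs indicate cleavage or premature transcription termination. Add RNase inhibitor or recode terminator-like sequences.
4. Fragments that grow after translation is stopped with chloramphenicol indicate proteolysis, mainly in extracts. Add protease inhibitors and shorten the incubation.

Try 25 to 30 °C alongside these tests. If fragments persist, purify using a tag at the end they lack.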